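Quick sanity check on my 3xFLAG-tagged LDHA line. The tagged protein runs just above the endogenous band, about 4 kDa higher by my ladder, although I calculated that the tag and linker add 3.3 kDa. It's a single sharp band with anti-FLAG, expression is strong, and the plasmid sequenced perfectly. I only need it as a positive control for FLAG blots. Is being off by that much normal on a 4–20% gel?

Yes, that's completely normal, and your line is fine to use. A 0.7 kDa discrepancy on a protein of about 40 kDa is under 2%, which is less than you can reliably measure on a 4–20% gel. Prestained ladders are only approximate, with apparent sizes good to perhaps 5 to 10%. The 3xFLAG tag is also very acidic and tends to bind SDS poorly, so tagged proteins often run a little slower than calculated.

Endogenous LDHA runs at about 36 to 37 kDa, so a tagged band near 40 to 41 kDa is just what you'd expect. With a correct sequence and one strong, sharp FLAG band, there is nothing more to validate for this purpose.

I'd make one large batch of lysate now. Lyse a couple of nearly confluent 10 cm dishes in about 0.5 to 1 mL each of RIPA with protease inhibitors, clear the lysate, and measure the protein. Bring it to 1 µg/µL in reducing sample buffer, heat at 95°C for 5 minutes, and store small aliquots at −80°C. Freeze a few early-passage vials of the cells too, since expression can drift over long culture.

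The main practical issue is that a strong control can saturate or bleed into its neighbors. Run 0.5, 2 and 5 µg once with your usual antibody conditions (about 1 µg/mL is typical for M2), and choose the lowest amount that gives a clear band at the exposure your real samples need. Put it next to the ladder or leave a spacer lane, and include untagged lysate from the cells you're testing to identify background bands.

When choosing a loading control, remember that this band sits close to both GAPDH and actin, so vinculin or a total protein stain will be easier to read. Also, 3xFLAG is detected more sensitively than a single FLAG, so singly tagged samples may need a longer exposure even when the control looks bright.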